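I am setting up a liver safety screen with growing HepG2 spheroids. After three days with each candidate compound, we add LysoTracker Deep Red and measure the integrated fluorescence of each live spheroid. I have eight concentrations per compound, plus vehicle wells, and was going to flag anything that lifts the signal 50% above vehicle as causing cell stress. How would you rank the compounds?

Total Deep Red fluorescence in a spheroid mainly reflects how much living tissue it has, because the dye accumulates in the viable outer layers. Harmful compounds should therefore lower it, and your rule would miss them. Even growth arrest lowers it, since the smaller size outweighs any slight brightening.

Express totals as a percentage of vehicle, fit falling curves, and rank by EC50. Evidence beyond prostate cancer models is thin, and compounds acting on lysosomes may mislead, so check that ATP from the same wells gives EC50 values within about twofold.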